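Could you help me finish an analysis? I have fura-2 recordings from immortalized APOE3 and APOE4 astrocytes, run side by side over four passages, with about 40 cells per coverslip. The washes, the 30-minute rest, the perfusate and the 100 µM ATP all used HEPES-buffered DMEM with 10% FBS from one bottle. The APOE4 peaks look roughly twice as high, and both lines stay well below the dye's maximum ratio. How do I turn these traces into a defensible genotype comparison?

Reduce the data to one value per genotype per passage before testing anything, because cells sharing a coverslip are not independent replicates. Subtract background at each wavelength, calculate R = F340/F380, and take each cell's peak R minus its resting R. Average within coverslips and then within passages. Compare the four matched pairs with a paired test, and plot them with the mean difference and its confidence interval.

The bath can distort this comparison when cells are moved into a solution lacking serum or its lipoproteins. Immortalized APOE3 astrocytes then reach APOE4-sized peaks within minutes, which conceals the difference. Your cells had 10% FBS from the washes through to the stimulus, and the half-hour rest was ample for recovery from any serum-free loading. You can therefore read the traces at face value, with no need to record them again.

Report resting ratios alongside the peaks, and state the recording medium in your methods. Describe the result as a difference between these two lines, since repeated passages do not represent independent donors.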